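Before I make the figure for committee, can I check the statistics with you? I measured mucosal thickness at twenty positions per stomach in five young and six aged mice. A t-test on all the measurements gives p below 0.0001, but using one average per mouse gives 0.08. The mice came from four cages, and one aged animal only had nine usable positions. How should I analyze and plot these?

Use the analysis with one average per mouse, so n is five young and six aged. Positions within a stomach aren't independent, and treating them as roughly 200 replicates makes the p value far too small. Your 0.08 leaves the age effect uncertain, so report the difference in µm with its 95% confidence interval, using Welch's t-test.

There are three things to check first:

- Keep the mouse with nine positions, provided they are well oriented and cover the same region as the others. Thickness varies between corpus and antrum, and oblique cuts inflate it. If those positions are doubtful, recut the block. You can also show the result without that mouse as a sensitivity check.
- See whether cage mates resemble each other. If each cage holds one age group, cage effects could masquerade as age effects, making even 0.08 optimistic. Four cages are too few to estimate this well, so state it as a limitation.
- Confirm that you sampled the same regions in both groups. If you included corpus and antrum, calculate separate mouse means for each.

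A mixed model with age as a fixed effect and mouse as a random intercept is a good alternative if you want to include region. With Satterthwaite or Kenward-Roger degrees of freedom, it will probably give a similar answer.

For the figure, plot each mouse's mean as a large dot, with its individual measurements faintly behind it and a different symbol for each cage. Add the group means and 95% confidence intervals calculated from the mouse means, and print the exact p value. The legend should give the test, the numbers of mice and cages, and the positions per mouse, including the exception.

If the committee asks what comes next, more mice from more cages will help much more than extra positions. Bring a power calculation based on your between-mouse SD and the smallest difference that would matter biologically.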